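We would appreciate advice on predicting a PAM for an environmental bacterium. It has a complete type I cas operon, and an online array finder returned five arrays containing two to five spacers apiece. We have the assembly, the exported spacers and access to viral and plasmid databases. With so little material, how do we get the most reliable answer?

Your most valuable step comes before the search. Finders can mistake the edge of a repeat for spacer sequence in arrays this small. Used as exported, such spacers make true targets look badly mismatched and can conceal the PAM within the match. How often this happens is unclear, but you can check quickly.

Group the arrays by repeat family and orient them from transcription data or a characterized related repeat. Display the distinct spacers aligned at their starts, then at their ends. If several terminal columns barely vary, move them into the adjacent repeats, extending the outermost copy equally even if it diverges. The internal copies should agree. Leave variable ends and lone conserved bases untouched. Also inspect the gaps between neighboring arrays for decayed repeats with overlooked spacers.

Now search, excluding CRISPR arrays, and extend hits to full spacer length before counting mismatches. Plot ten bases on either side of nonredundant hits, using the strand matching the spacer. Look for a motif touching the 5′ end and supported by several spacers, then test it in an interference assay.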